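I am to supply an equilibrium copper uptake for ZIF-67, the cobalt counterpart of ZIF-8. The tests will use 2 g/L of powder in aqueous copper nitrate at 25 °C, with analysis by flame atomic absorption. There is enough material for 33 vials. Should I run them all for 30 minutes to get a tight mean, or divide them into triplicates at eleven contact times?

Both designs put a framework held together by metal–ligand bonds into water containing a competing metal. I can't assume that the solid I add is the solid I will end with. Whenever capture is fast and structural change is slower, the amount held can pass through a maximum, because the replacement material may hold less than the original. Repeating one time point won't expose that, since every vial follows the same course.

Here the fast step would be copper binding, and the slow one would be breakdown of the cobalt framework. If that releases copper, the first design gives me a very precise overestimate, which I might even describe as conservative.

ZIF-8 can behave this way, ending about a fifth to a quarter below its half-hour copper uptake, probably because it binds weakly and collapses. Reports on that are mixed, and for ZIF-67 it is only my suspicion. Still, early uptake is no lower bound for a sorbent that transforms, so I'll take the second design.

I'll filter triplicates at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes and at 6 and 24 hours, watching for copper to climb again beyond the scatter. My reported value will come from late points that agree. I'll also compare diffraction patterns of fresh and recovered powder, and assign the plateau to the transformed material if the phase has changed.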